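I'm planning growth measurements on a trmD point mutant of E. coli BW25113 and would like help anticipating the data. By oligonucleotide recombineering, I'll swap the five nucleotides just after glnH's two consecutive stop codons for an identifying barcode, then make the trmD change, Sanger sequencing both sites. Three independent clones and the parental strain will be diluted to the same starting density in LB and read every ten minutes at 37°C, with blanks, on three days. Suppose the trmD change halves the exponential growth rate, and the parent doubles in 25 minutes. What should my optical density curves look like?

Halving the growth rate gives a 50-minute doubling time, so on a plot of log blank-corrected OD against time, the mutant's exponential slope should be half the parent's. Going from OD 0.01 to 0.16 takes four doublings, or about 100 minutes for the parent and 200 for the mutant, plus any lag. Both curves will then bend towards a plateau, the mutant later. The rate alone does not predict its final density.

The barcode could distort this if it carried its own growth cost, since the parent lacks it. However, it lies beyond both stop codons, leaves GlnH unchanged and preserves the spacing downstream. Even a modest effect on expression of the glnHPQ glutamine transporter should matter very little in LB, where cells have abundant amino acids and peptides and can make their own glutamine.

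Expect the three mutant clones to cluster on a clearly shallower curve each day, doubling about every five readings, against every two and a half for the parent.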